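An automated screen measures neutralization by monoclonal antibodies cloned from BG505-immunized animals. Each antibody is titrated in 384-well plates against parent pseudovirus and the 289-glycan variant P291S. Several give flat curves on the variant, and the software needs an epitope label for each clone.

A flat curve means that P291S disrupted recognition. It does so for both glycan hole and adjacent C3/V4 antibodies, so labels must come from additional mutants. Run separate 241, 289 and 465 knock-ins with C3/V4 mutants, flagging 100 × parent IC50 / mutant IC50 below 50%.

Escape at 241 with C3/V4 changes tolerated suggests the hole, once footprinting excludes fusion-peptide binding. Escape at 357–360 or 396 indicates the C3 region. Within that group, needing glycans 339/392 while tolerating S241N favors guinea pig-type C3/V4. Escape by T465N alone among the knock-ins favors C3/465, although that distinction remains unproven.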